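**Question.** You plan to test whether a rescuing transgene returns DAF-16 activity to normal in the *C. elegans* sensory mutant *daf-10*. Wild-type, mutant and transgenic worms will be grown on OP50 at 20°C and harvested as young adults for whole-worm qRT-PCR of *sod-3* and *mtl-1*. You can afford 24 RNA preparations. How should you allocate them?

**Model answer.** Any allocation assumes that the activity will show up in the one output chosen. If that output has requirements of its own, real activity can go unrecorded. In electron microscopy, likewise, motors coating a microtubule diffract strongly only if they are also well ordered, so wobbly ones seem scarce.

The added requirement here is that DAF-16 must induce two particular genes. In young adult *daf-10* mutants it does not, for unknown reasons, although their longevity largely requires it. Eight replicates per strain would leave all three looking alike, and rescue impossible to judge.

The signature lies mainly in lowered DAF-16-repressed genes, so add *dod-24*, *dod-17* and C32H11.4, expecting roughly a quarter of wild-type levels in the mutant. Average induced and repressed targets separately. Because this repression also needs DAF-12, spend the remaining capacity on attribution. Use three biological replicates each of seven strains: the original three, *daf-16* and *daf-12* nulls, and each null combined with *daf-10*. Give the last three preparations to a *daf-2* positive control. Score rescue as recovery of the lowered transcripts, and attribute their fall to DAF-16 only if it shrinks significantly in the *daf-16* null background.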